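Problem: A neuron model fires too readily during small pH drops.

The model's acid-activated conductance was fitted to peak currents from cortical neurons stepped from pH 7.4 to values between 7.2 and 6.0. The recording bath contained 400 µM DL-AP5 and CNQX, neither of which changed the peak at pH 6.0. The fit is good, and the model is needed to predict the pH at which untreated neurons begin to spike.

Likely cause: The fitted curve may describe drug-potentiated ASIC1a. The L-isomer in DL-AP5 enlarges this channel's response to mild acid, so the model would reach threshold with too little acidification. The check at pH 6.0 could not reveal this, because the peak there is already saturated.

Remedy: Rebuild the curve before adjusting any firing parameters.

1. Record with 50 µM D-AP5 and 10 µM NBQX. Retain CNQX only after testing it on steps to pH 7.0, with and without glutamate, ideally in ASIC1a-expressing cells lacking glutamate receptors.
2. Titrate the complete solutions to within 0.02 units of their intended pH, and leave over a minute between steps.
3. Verify that an ASIC blocker abolishes the response.
4. Refit I/Imax = 1/[1 + 10^(n(pH − pH50))] for the midpoint pH50 and Hill coefficient n, then rerun the simulation.

Scaling down the total conductance will not work, since it also shrinks the correctly measured maximum. The isomer effect has little independent confirmation, so establish its size by alternating D-AP5 and DL-AP5 at pH 7.0.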